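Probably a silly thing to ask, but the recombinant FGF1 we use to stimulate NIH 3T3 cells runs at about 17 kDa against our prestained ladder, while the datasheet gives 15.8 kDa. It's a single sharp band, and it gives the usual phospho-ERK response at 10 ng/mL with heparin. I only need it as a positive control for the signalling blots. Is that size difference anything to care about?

No, that's nothing to worry about. A difference of about 1 kDa is well within the normal error of SDS-PAGE. Prestained ladders give only approximate sizes, because the attached dye alters migration in a way that varies with the gel and buffer, and small proteins often run slightly away from their calculated mass.

A single sharp band and the usual phospho-ERK response at 10 ng/mL are just what you need from a positive control, so carry on using it. Keep it in single-use frozen aliquots with about 0.1% BSA, and keep adding the heparin, since FGF1 is fairly unstable without it.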